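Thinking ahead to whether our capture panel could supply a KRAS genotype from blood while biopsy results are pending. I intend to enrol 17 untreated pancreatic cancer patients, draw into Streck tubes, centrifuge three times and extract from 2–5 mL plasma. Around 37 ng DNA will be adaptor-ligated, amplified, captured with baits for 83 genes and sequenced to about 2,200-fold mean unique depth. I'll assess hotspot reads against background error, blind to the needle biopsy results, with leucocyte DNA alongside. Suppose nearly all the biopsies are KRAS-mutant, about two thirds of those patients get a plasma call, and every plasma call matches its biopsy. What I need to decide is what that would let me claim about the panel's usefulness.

I could claim that the panel supplies a biopsy-concordant KRAS genotype in about two thirds of mutant cases, making a positive call useful while histology is pending. A negative would still need the biopsy.

Could limited sensitivity be hiding scarce mutant molecules? At 2,200-fold depth, 0.5% gives about 11 reads and 0.1% only two, so low shedders will be missed. But those misses belong in the detection rate I am measuring, and they don't weaken the matching calls. I won't equate a negative with absent tumor DNA.

Blinding and leucocyte controls make the agreement credible. With about 11 detections among 16 mutant cases, I'll report a 95% interval of roughly 40–90%.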